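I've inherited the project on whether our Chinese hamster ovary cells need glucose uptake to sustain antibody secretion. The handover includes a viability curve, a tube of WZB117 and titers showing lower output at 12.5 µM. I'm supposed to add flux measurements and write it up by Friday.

Before I interpret those titers, I need to know what else 12.5 µM does. In activated human CD4+ T cells, this compound cuts respiration from 1 µM, although glycolysis only stops near 100 µM. Not every lab sees that, and hamster cells may differ, so I'll have to look. My viability curve could easily hide an energy shortage.

I'll start the plate on glutamine without glucose, read the baseline, and inject vehicle or six doses spanning 1 to 100 µM. The next 25 minutes are the informative ones, since there is no glucose entry to block. Each well's final oxygen consumption over its baseline, divided by the vehicle equivalent, gives me retained respiration.

Then I'll add 1 g/L glucose and finish with 4.5 g/L 2-deoxyglucose, which should reverse the acidification. The fraction of the vehicle's acidification rise that is lost gives me glycolytic inhibition.

I need strong inhibition with normal respiration and viability, including in our production medium over the full exposure. That dose may not exist, so I'm ordering medium for glucose withdrawal and add-back today.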